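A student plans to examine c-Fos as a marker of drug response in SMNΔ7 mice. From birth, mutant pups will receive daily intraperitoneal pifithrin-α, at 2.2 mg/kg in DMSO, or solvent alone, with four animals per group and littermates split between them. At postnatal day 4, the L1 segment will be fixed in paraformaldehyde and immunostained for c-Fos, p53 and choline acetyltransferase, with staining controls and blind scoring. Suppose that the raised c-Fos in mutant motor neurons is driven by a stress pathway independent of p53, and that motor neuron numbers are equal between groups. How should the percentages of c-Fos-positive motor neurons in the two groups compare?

Pifithrin-α is used to inhibit p53-dependent transcription, so it should lower a marker whose induction lies downstream of p53. c-Fos is an immediate early gene that can be induced by many other inputs, including calcium and stress-activated kinase signalling. If the pathway raising it in mutant motor neurons is independent of p53, inhibiting p53 leaves that drive in place.

Pifithrin-α is not perfectly selective, so it is reasonable to ask whether it could lower c-Fos by another route. To change the percentage of positive cells, it would have to block this particular stress pathway, or c-Fos expression generally, strongly enough to push stained neurons below the scoring threshold. It is not a general inhibitor of transcription or translation, and nothing given suggests such an action at 2.2 mg/kg. The mere possibility is no basis for predicting a fall.

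Both groups receive DMSO and daily handling, and littermates are split between them. Motor neuron numbers are equal, so selective survival is not shifting the denominator of choline acetyltransferase-positive cells.

The percentage of c-Fos-positive motor neurons should therefore be about the same in treated and solvent-only mutants, remaining raised in both, with some scatter among four animals per group. Under these assumptions, c-Fos would not report a response to the drug even if p53 were successfully inhibited.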